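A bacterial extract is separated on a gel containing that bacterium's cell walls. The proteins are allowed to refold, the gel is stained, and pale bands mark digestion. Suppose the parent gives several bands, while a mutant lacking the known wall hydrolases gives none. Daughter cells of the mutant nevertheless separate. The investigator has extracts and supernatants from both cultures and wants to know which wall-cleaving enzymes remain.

Begin with what produces the signal. Stain reports retained wall, so cutting becomes visible only when material escapes. A fragment escapes once all its attachments are broken, and more cross-links mean more attachments. A weak enzyme could therefore cut normal walls without clearing them. It follows that reducing cross-linking should let the same activity produce a band.

The enzyme must also recognise its substrate. Another strain's walls may differ in features it needs, so weaken the original background. Attached polymers assist some enzymes and obstruct others, so test with and without them.

These arguments give the procedure.

1. Obtain a poorly cross-linked derivative, such as Δ*ponA* Δ*pbpF* Δ*pbpZ* for *Enterococcus faecalis*. For an untested mutant, verify an increased ratio of muropeptide monomers to oligomers.
2. Collect cells at about OD600 0.3, since exponential-phase walls can be more digestible. Wash and autoclave them.
3. Treat half with trichloroacetic acid and wash again. Embed the halves in separate gels at about 0.2% weight/volume. Prepare parental cells identically.
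4. Load extracts and about 20 µL of overnight supernatant from the parent and the hydrolase mutant.
5. After electrophoresis, incubate in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton at 37°C for 72 hours, or about 36 when comparing intensities. Stain with 1% methylene blue in 0.01% potassium hydroxide.
6. Identify candidates by mass spectrometry of the corresponding region of an ordinary gel. Because proteins migrate together, delete and complement each candidate. Then test the purified enzyme on its own strain's native and stripped walls in solution.

The reasoning reaches further than the evidence, which concerns one enzyme in one species and leaves cross-linking a likely but unproven cause. The parental gels test the benefit in your system. Finally, clearing requires refolding and any necessary partners, so an empty lane never demonstrates absence.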